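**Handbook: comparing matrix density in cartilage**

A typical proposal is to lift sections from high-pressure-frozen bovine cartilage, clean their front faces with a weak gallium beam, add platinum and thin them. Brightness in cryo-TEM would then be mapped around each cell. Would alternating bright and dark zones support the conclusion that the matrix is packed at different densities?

Confirm that the lamellae are evenly thick before interpreting brightness as density.

1. **Look for streaks along the milling direction.** These curtains alter thickness and therefore brightness. Gentle polishing with the top bare leaves too many in Arabidopsis root lift-outs, so check for them in cartilage.
2. **Keep the routine if the coat is continuous and the lamellae are smooth.** Further treatment would have nothing to correct.
3. **Otherwise, cap the tops with organometallic platinum for 20 seconds, polish at 1 nA, and coat the faces for 60 seconds.** It is this whole combination that gives roots continuous protection and minimal curtaining.
4. **Test it here, since findings differ across labs.** On one grid, polish three sections at 1 nA before capping and three from the same block afterwards. Finish them alike and score gaps and curtains blind, to keep expectations out of the scores.
5. **Act on the comparison.** If both groups streak alike, examine the coat, contamination and specimen. Otherwise, take whichever order gives smooth lamellae and map density on those.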